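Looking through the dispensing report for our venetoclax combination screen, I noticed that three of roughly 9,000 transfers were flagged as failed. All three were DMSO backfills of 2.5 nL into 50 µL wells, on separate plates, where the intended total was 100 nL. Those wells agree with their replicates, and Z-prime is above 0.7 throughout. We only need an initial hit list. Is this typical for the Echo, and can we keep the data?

Yes, keep the data. Three failures in roughly 9,000 transfers is about 0.03%, which is unremarkable for an Echo.

Each affected well received 97.5 nL instead of 100 nL, so its final DMSO was 0.195% instead of 0.200%. That difference is too small to matter, and because these were backfills, the drug doses were unaffected. The replicate agreement and Z-prime above 0.7 support using the plates as they are.

Note the three wells in your screen record, leave them in the analysis and go ahead with the hit list.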